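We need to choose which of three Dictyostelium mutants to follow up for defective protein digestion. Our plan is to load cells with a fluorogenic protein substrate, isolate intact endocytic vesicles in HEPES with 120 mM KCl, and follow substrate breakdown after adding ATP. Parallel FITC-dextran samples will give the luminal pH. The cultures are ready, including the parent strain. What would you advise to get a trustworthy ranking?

Digestion depends on luminal acidity, so protect that first. More than approximately 25 mM monovalent ions can leave these vesicles clumped and less acidic, making your ranking reflect isolation damage. Adding ATP afterward may not undo it.

Prepare every strain cold in 210 mM sucrose and 20 mM HEPES, titrated to pH 7.3 with Tris, with only 18 mM combined sodium and potassium. Maintain that sucrose concentration and start assays immediately. Findings vary between laboratories, so compare pH and aggregation in parent-strain vesicles made both ways before ranking anything.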